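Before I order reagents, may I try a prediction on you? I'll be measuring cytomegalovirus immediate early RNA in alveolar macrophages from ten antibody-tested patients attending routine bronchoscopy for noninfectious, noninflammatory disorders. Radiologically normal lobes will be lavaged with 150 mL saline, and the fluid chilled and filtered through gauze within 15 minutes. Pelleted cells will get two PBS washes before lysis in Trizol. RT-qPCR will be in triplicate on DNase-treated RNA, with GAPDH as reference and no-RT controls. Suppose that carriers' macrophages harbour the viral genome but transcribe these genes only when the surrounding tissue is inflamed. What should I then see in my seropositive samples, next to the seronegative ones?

Let's start with what the assay sees, which is any amplifiable immediate early sequence, whether copied from RNA or left over as viral DNA. Carriers' macrophages contain the genome, so residual DNA could produce a signal that tracks serostatus perfectly without any transcription. But latent genomes are scarce, Trizol and DNase remove most DNA, and our no-RT wells would expose meaningful carryover. That risk is well covered.

Next we ask whether the tissue is really uninflamed, since these are patients with some reason for bronchoscopy. Hidden inflammation would have to reach the sampled lobe and be strong enough to switch the genes on. We have excluded infectious and inflammatory disorders and chosen radiologically normal lobes. Imaging can miss mild inflammation, so an occasional exception is possible, but we have no good reason to expect it across the seropositive group.

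Could we switch the genes on ourselves? Macrophages respond to handling, especially adherence and culture, but accumulating new viral transcripts takes signalling and time in the warm, probably on the scale of hours. We chill within 15 minutes, wash and lyse without culturing. The RNA should therefore closely reflect what the cells contained in the lung.

Under your supposition, we should see no detectable immediate early RNA in the seropositive samples, just as in the seronegative ones, with GAPDH amplifying normally in both and the no-RT controls blank. The groups would differ in carrying viral DNA, which this assay is designed to ignore. Since we predict a blank, we should put a positive control RNA on the order to show that low copy numbers are detectable. Reproducible, RT-dependent signal across the carriers alone would count against the idea that inflammation is required.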